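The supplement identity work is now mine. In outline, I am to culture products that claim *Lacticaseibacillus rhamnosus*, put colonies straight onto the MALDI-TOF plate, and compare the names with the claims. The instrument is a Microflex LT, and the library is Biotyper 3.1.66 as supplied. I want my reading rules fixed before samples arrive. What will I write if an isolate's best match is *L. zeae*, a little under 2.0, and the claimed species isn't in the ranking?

My instinct is to reason that the library has plenty of *L. rhamnosus* spectra, so a real one would show up somewhere near the top. That reasoning fails here. Spotted this way, some supplement isolates of *L. rhamnosus* miss all those entries and land on *L. zeae* at 1.700–1.999. The ranking therefore gives me no grounds to reject the claim. Writing only the genus would not help either, because the claim is about a species.

What I need is a DNA test that splits the pair. I can't rely on 16S for that, but the primers PrI/RhaII amplify *L. rhamnosus* and leave *L. zeae* blank. I will restreak each such isolate, prepare DNA and run that reaction before any other, with positive and negative controls. The workload should be modest, since most *L. rhamnosus* colonies get the right name to begin with.

My rule, then, is to write "probable *L. rhamnosus*", expect a band nearly every time, and finalise the name after a second species-specific PCR. I'll order both primer pairs now.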